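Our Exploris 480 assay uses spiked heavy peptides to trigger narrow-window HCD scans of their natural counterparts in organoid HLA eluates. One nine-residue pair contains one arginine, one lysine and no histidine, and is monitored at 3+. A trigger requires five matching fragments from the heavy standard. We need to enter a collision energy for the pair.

Try the mid-teens, about half the default NCE of 30. Three protons minus two basic residues (counting Arg, Lys and His) leaves one unheld. That proton probably eases cleavage at many bonds, so several specific fragments can be abundant at low energy. Triggering depends on the fifth strongest, which therefore need not peak in the twenties, where long fragments may break again. The 2+ lacks that proton and may need around ten units more. Because this gap is weakly established, sweep both charges from 4 to 42 and maximize the fifth fragment's absolute intensity.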